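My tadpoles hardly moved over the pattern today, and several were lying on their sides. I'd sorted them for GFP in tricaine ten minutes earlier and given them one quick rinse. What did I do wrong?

They were most likely still anaesthetised. Ten minutes after one quick rinse is often too little to clear tricaine, and lying on their sides is typical of incomplete recovery. Move them into fresh medium now and discard today's scores.

For the next run:

- Sort the day before if you can, because visual responses may lag behind the return of swimming. Otherwise, allow at least two hours.
- Use the lightest dose that holds them still, usually 0.01 to 0.02%, buffered to pH 7 to 7.5 because tricaine is acidic.
- Sort small batches so that each is under for only a few minutes.
- Pass them through two or three generous washes, then into a recovery tank, using a clean pipette.
- Give controls the same exposure, so that sedation cannot masquerade as a GFP phenotype.

Before testing, check that they are upright, swimming spontaneously and darting away from a tap.

Retest today's animals tomorrow beside siblings that never had tricaine. If both follow, it was recovery time. If only the sorted ones remain poorly, check their heartbeats and your stock's dilution and pH, and use fresh animals. If both are sluggish, check the medium and its temperature.

You may also be able to skip anaesthesia, as bright GFP can often be scored in awake tadpoles held in small drops.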